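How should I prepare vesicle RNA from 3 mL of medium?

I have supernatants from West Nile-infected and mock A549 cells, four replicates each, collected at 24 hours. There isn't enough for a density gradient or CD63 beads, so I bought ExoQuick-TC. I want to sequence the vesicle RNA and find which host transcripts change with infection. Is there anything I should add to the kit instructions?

Most people would precipitate directly and discard viral reads afterwards. But the polymer collects virions too. Filtering won't refund your sequencing depth or reveal which host RNAs may have travelled with them. RNase alone fails because intact virions shield their contents.

Fortunately, these virions break at a temperature that vesicles can survive. Clarify at 5,000 × g for an hour at 4°C. **Add RNase A to 1 U/mL, without detergent, and only then heat at 56°C for an hour.** Skip the enzyme and you'll lose infectivity but still have traces of viral RNA.

Spin out denatured serum protein (3,000 × g, 15 minutes, 4°C) and use your kit on the supernatant. Drain the pellet well and lyse it straight into strong denaturant to stop leftover RNase. Treat your mocks identically.

Support for this is narrow, and some cargo may be lost, so first try untreated, heated and fully treated aliquots. You want plaques and viral RT-PCR signal in the first, and neither in the last, with RNA-containing vesicles still present. Keep your usual containment until inactivation is confirmed.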